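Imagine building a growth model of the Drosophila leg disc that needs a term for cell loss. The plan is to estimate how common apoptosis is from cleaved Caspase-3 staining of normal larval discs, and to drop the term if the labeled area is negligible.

Dropping the term could confuse undetected death with no death. Roughly, labeled fraction equals dying fraction times detection efficiency, plus background. A blank therefore means that either factor could be small, and induced-death controls don't establish efficiency at baseline.

So vary the detector by staining sibling discs for cleaved Dcp-1. In eye discs it can show death that Caspase-3 misses, although that observation is unmeasured, labs' results conflict, and legs need their own check.

Then vary death through reaper/hid/grim knockdown, measuring positive area at constant settings. Keep the term if signal nearly disappears. If neither antibody labels normal discs, try TUNEL before dropping it.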